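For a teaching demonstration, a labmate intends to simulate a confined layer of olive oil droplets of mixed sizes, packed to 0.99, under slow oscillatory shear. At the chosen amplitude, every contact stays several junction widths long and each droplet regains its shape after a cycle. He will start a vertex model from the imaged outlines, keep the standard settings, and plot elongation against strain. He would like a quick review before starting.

The setting worth a moment's thought is the edge length that triggers a neighbor exchange. It matters when a dense layer is driven to yield, because the classical choice then misses the yield elongation. In that situation he would fit its prefactor to measured yielding.

His contacts, however, remain several junction widths long throughout the cycle. None comes near an exchange, so the rule is never invoked and the response is elastic. His plot will not depend on calibrating it, and his movies will contain no yield point to calibrate against.

He can set the usual cutoff, ℓ = 2√((1−φ)/ρ), using the measured packing fraction φ and number of droplets per area ρ. At 0.99, this gives ℓ√ρ = 0.2, comfortably short of 0.3, where numerical failures set in. He should then impose the experimental strain cycle, record elongation along the shear direction, and compare it with the imaged shapes. The plan is sound, and he should run it as written.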